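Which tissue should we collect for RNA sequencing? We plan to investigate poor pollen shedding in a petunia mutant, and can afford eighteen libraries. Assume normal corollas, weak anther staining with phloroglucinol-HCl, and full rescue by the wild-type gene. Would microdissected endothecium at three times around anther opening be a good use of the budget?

**Best answer:** Your choice of tissue rests on a probe that sees just one constituent of a mixture. Such probes can go dark when the mixture changes, however much remains. Cell biologists meet this with antithrombin, which binds only some 3-O-sulfated sugar motifs: binding can disappear while most of that sulfation persists.

Phloroglucinol mostly reports lignin's coniferaldehyde residues. You may therefore be exaggerating the wall defect, and could spend every library on the wrong tissue, too late in development.

Arabidopsis anthers with hardly any staining can show ordinary lignin autofluorescence, probably because their lignin is different in makeup. They can split on schedule, with aborted pollen explaining the poor yield. I can't say that petunia does this, but "likely impairs dehiscence" is premature. Rescue only ties both traits to the gene.

First take three or more plants each of mutant and wild type. Cut toluidine blue sections from young buds through open flowers, and Alexander-stain intact anthers. If pollen sits behind a closed stomium when wild type has opened, keep your design. If anthers open normally with collapsed grains, sample developing pollen and surrounding tissue just before the collapse begins.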